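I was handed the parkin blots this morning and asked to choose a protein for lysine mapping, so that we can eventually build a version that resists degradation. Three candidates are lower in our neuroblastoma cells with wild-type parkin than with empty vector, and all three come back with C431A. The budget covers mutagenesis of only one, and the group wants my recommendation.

First I need intact parkin with an N-terminal nuclear export signal. C431A may also have lost repression, so I could waste months mutating a protein whose gene was simply turned down.

I'll verify nuclear depletion, titrate wild type to match the fusion, and measure each candidate's protein and mRNA across constructs. I want one whose protein stays low with the fusion while its mRNA sits at empty-vector levels.

This approach has little validation and misses nuclear degradation, so I'll check binding, ubiquitination and half-life before committing our budget.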